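Around each moult, the stock-center ceh-17 worm sleeps about as much as a wild type. I would have called the gene dispensable, but outcrossing uncovers a sleep deficit. Something else in the stock, possibly a mutation in fln-2, conceals it.

My other reading concerns group B Streptococcus. A convenient laboratory strain lacks a DNA-methylating system that raises expression of nanR in most of its lineage, so typical isolates look high beside it. In both cases, a trusted stock's private oddity ends up in the conclusion.

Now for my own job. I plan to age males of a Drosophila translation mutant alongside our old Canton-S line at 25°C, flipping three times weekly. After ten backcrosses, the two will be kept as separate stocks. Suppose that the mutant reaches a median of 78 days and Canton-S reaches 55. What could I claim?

I am trusting Canton-S just as others trust that streptococcus, and a low baseline would make a normal mutant look remarkable. Healthy wild types can manage 70–90 days, so 55 shouldn't comfort me. Crossing exposes the worm's problem, but it wouldn't rid my flies of something spread in feces. Nora virus travels that way, is common and inconspicuous, and can probably create an apparent extension of 30–60%. I couldn't yet credit the gene.

So I'll test both stocks by RT-qPCR at three weeks or older. If either is positive, all embryos get 3% bleach for three minutes and two rinses. Their bacteria will come from fresh food, never from untested Canton-S droppings. I'll retest the descendants and every aged cohort, since clean lines can pick it up again, and attempt genetic rescue only if the gap survives.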